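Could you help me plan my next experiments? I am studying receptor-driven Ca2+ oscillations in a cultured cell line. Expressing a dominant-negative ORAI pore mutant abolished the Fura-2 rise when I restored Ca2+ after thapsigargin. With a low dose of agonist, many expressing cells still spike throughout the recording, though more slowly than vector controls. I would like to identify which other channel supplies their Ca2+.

Your only evidence of complete block is a Fura-2 add-back, which has a detection limit. A trickle below that limit may refill stores enough for spiking, so ORAI could still be the supplier. This trickle is inferred rather than measured, and outcomes depend on the cell: ORAI1-E106Q can leave HEK293 cells oscillating while largely silencing HSG salivary cells. Test your line before screening other channels.

1. Choose an agonist dose at which most controls oscillate in 2 mM Ca2+.
2. Image vector and mutant cells alongside a zero-entry group, either Gd3+-treated cells or an ORAI triple knockout.
3. Apply 5 µM Gd3+ to mutant cells that are still spiking.
4. Report oscillating, plateau and nonresponding fractions per coverslip, plus frequency among oscillators, since reduced entry can turn plateaus into oscillations.

If Gd3+ ends the spiking, residual entry was probably sustaining it. Confirm that release and reuptake are intact by repeating with 1 mM Gd3+, which also blocks extrusion and should restore oscillations. Pursue an ORAI-independent mechanism if the zero-entry group keeps oscillating too.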